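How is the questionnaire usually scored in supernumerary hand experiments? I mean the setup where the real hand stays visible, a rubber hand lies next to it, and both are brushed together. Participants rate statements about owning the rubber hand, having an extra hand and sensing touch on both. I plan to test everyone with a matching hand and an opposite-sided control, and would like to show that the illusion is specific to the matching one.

Score those experiences separately, and declare rubber-hand ownership your primary outcome before collecting data. An opposite-sided hand tends to feel less like one's own, yet people can go on sensing the brush on both hands about as strongly. A questionnaire total mixes items that respond to side with items that may barely move, and can turn a well-powered experiment into one that misses the effect more often than not.

For each participant, calculate matching minus opposite-sided ownership, then run a t-test of those differences against zero. Include wording that makes sense for either model, such as "The rubber hand seemed to be mine."

Don't discard your control if dual-touch ratings remain high, as that is expected. To show that the experiences come apart, subtract each participant's touch difference from their ownership difference and test that against zero too. One significant result beside one nonsignificant result is insufficient. The case for fully preserved touch is still weak, so use an equivalence test before saying that side leaves it unchanged.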